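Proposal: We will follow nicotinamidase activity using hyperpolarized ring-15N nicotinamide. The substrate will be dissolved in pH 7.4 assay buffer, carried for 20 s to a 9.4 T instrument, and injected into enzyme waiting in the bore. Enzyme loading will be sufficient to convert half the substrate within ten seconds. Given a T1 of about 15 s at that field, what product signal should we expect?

Review: One might fear that turnover is too slow for hyperpolarization, but the stated loading answers that.

The estimate, however, borrows a lifetime from one field to describe travel through another. Spins can decay far faster between instruments than within them. For this ring nitrogen at neutral pH, the relevant T1 may be nearer 2.5 s, perhaps owing to proton exchange. Under 0.1% would then arrive. Expect possibly neither substrate nor product, and an active enzyme written off as undetectable.

I recommend separating the transport conditions from the assay conditions. Dissolve in ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH at pH 13, and confirm a final pH of 12–13. This can preserve the signal with no protective additive or transfer magnet. Survival improves many units above the pKa, whereas D2O fails at neutrality and can worsen T1 and polarization in base.

Add pretitrated acid at the magnet, immediately before injection, and mix thoroughly but fast, since a few seconds in the stray field can cost most of the signal. Published experience is mixed, so first compare neutral and alkaline transfers without enzyme. That blank should also reveal any nicotinate made by the base itself.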